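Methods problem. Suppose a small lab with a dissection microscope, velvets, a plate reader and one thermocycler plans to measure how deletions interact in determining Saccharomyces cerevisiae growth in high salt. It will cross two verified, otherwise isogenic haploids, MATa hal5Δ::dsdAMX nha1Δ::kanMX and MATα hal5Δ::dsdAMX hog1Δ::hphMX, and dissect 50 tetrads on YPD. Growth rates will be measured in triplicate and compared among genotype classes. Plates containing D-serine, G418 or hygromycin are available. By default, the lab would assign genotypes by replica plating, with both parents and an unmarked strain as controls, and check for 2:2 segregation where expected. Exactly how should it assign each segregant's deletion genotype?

Both parents carry hal5Δ::dsdAMX, so we expect every spore to inherit it, and D-serine distinguishes nothing. We have two loci to score, and what we actually see is whether a patch grows on G418 or hygromycin.

Could a patch grow without its deletion? The kanMX and hphMX enzymes do not give useful cross-resistance, and each parent tests that on the other's drug. A heavy transfer can mimic growth, but we would see it in the sensitive controls. A mixed colony or false tetrad could look doubly resistant, but would generally upset 2:2 segregation. The cassettes share promoter and terminator sequences, yet exchange between them should be far too rare to shift a class mean.

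Could a patch carrying the marker fail to grow? This deserves more thought, because losing Hal5 impairs potassium uptake and can increase sensitivity to cationic drugs, including hygromycin. However, both parents are hal5Δ, so they show us whether each cassette protects in that background. They cannot vouch for the triple mutant, but if it failed on either drug, we would find tetrads with only one resistant spore, and our segregation check would expose the problem. Since we dissect on YPD and score without added salt, the osmotic sensitivity of hog1Δ should not remove a class.

We might also be surprised by the class sizes. From memory, HOG1 and NHA1 lie roughly 50 kb apart on chromosome XII, so we should expect excess parental ditypes. That would still give perhaps 15 spores of each recombinant class, and each marker would still segregate 2:2 and identify its own deletion.

Misassignment is therefore unlikely to pass unnoticed, and routine PCR would add little. We replica plate as planned, with the three controls, and use tetrads segregating 2:2 for both markers. We call G418 resistance alone hal5Δ nha1Δ, hygromycin resistance alone hal5Δ hog1Δ, resistance to both the triple deletion, and resistance to neither hal5Δ alone.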